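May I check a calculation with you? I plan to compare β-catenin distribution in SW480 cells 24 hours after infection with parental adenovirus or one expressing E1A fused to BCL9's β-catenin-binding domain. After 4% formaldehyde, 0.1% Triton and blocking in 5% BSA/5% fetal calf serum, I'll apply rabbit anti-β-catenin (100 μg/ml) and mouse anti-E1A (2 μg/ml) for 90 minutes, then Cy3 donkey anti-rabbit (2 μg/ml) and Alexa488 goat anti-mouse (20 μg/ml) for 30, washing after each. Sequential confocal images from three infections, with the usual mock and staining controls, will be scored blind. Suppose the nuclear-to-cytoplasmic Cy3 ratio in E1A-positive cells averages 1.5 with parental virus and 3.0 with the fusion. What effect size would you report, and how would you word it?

I'll follow a β-catenin molecule through this before trusting the arithmetic. In SW480 cells, truncated APC lets it escape destruction, so it is abundant and shuttles in and out of the nucleus within minutes. Once nuclear E1A carrying the BCL9 domain accumulates, it has an extra binding partner there, and 24 hours allows ample time to redistribute. Formaldehyde then crosslinks it before Triton opens the membranes, so its position should survive the antibody incubations.

Could the antibodies report it somewhere it isn't? The rabbit primary is concentrated, and the Alexa488 secondary could conceivably stick or cross-react. However, both groups get the same reagents, and diffuse background would tend to pull both ratios towards one. To manufacture this difference, spurious nuclear Cy3 would have to equal the entire parental nuclear signal and appear only with the fusion. With blocking, sequential imaging and staining controls, I find that implausible. The donkey and goat secondaries also have no reason to recognise each other.

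I also wonder whether the cell is still in a measurable state. Adenovirus eventually rounds cells up, making the cytoplasm hard to outline. At 24 hours I expect most to remain attached, and the parental virus controls for general effects of infection. Differential rounding severe enough to double a confocal intensity ratio would be obvious in the images.

I would therefore report 3.0/1.5, a twofold increase, with a confidence interval calculated across the three infections. My wording would be: "At 24 hours, the mean nuclear-to-cytoplasmic β-catenin immunofluorescence ratio in E1A-positive SW480 cells was twofold higher with the fusion virus than with parental virus (3.0 versus 1.5), indicating a shift in distribution towards the nucleus." I would keep the word "ratio", since either nuclear gain or cytoplasmic loss can contribute.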